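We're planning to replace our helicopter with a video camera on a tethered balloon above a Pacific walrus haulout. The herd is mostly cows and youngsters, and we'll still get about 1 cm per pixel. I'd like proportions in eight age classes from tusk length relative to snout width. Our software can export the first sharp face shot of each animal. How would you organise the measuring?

Keep the full video. At that resolution, expect about a third of your exported shots to give a different class from an equally good or better frame. Animals initially scored at 4–15 years tend to read young, most likely because tilt shortens the tusk's image.

Step through many frames of each walrus and measure where the tusk lies most nearly perpendicular to the line of sight. Merging ages into 0–2, 3–5 and 6+ brings disagreement down to around 5%, though 3–5 can remain a little overfilled. Unless you need finer ages, report those three groups.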